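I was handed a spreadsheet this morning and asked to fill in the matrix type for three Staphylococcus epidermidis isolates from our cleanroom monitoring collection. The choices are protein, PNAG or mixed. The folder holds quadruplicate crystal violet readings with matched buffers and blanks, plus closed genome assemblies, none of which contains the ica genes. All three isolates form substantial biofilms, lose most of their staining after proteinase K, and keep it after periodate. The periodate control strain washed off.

Normally I would read "protease removes it, periodate doesn't" as a protein matrix, and the weakness of that reading is that a film needing both protein and PNAG can look the same, however well the control behaves. That happens in some labs and not in others. With possible PNAG producers, I would check our conditions by comparing periodate with dispersin B, which cuts the polymer directly.

Could these isolates be producers? They would need the ica genes, and all three lack them. The assemblies are closed, so I am not worried about an operon hiding in a gap. There is no PNAG here to overlook, and an extra digestion would not change my answer.

I'll do the routine analysis, then. I'll subtract the blanks, average the quadruplicates, and work out 100 × (1 − treated/control) for each reagent against its own buffer. Provided the protease losses stand clear of the well-to-well scatter, all three go down as protein-dependent and PNAG-independent in this medium, with the genotype cited beside each entry.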